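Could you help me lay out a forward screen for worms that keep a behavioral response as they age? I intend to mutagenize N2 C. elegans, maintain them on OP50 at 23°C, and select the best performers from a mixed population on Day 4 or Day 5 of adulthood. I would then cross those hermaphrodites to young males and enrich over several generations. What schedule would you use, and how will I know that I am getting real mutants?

Hermaphrodites mated on Day 4 leave more progeny if they have had a transient dose of FUdR than if they have only been mated. People tend to avoid the drug in breeding work because it stops eggs hatching, but your animals will be running out of sperm, and the extra offspring may matter. Choose Day 4. By Day 5 unmated worms give too few progeny for screening, and the benefit hasn't been shown for mating that late.

Here is the schedule I would try.

1. Prepare eggs to synchronize the F2 of your mutagenized animals, and call that hour zero. Keep to OP50 and 23°C.
2. Expose them to 25 µM FUdR from hour 48 to hour 72. Follow both dose and timing, since other choices may or may not work.
3. Wash them onto seeded plates containing no drug.
4. Select six days after egg preparation, which is Day 4. If the behavior is chemotaxis, use no sodium azide.
5. Pool the selected hermaphrodites with Day 1 wild-type males.
6. Examine their progeny. I can't tell you whether the exposure affects offspring health.
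7. Take the F2 descendants through treatment, selection and mating again, for a few rounds in all.
8. Found lines from single animals and assay them afresh.

You are getting real mutants if the population improves over the rounds and the individual lines hold their phenotype. This scheme can deliver a mutant with better chemotaxis in later life, though that rests on just one isolate, and I wouldn't claim it beats other screen designs.

Before committing a large population, split a batch of your starting strain into pulsed and untreated groups. Transfer them identically, feed them amply, mate each hermaphrodite separately with Day 1 males on Day 4, and count viable offspring. Should the untreated group do equally well or meet your needs, screen without FUdR. If you need more and the pulsed group is clearly ahead, follow all eight steps.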